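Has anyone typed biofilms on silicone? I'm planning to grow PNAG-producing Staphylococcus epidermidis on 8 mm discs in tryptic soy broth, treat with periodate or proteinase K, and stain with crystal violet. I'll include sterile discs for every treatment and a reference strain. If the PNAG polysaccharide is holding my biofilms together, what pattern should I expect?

Silicone's uptake of dye is the obvious concern, but your sterile discs let you subtract that.

Look instead at the assumption that damaging a polymer releases whatever it holds. Damage that leaves the strands full length may release nothing.

Your strands are PNAG, and periodate can fail to dislodge PNAG-dependent biofilms in microtiter wells, probably because it opens rings without cutting strands. Some labs never see that, and on silicone I can only suspect it. So your discs might clear, or they might stay coated in periodate and clear in protease, tempting you to credit protein alone.

That second pattern wouldn't show that PNAG is dispensable, even with the reference coming off perfectly. Add discs treated with dispersin B, which does cut PNAG, starting from the plate conditions of 20 µg/ml for 30 minutes at 30°C, with buffer-only partners. If PNAG is structural, these should lose biofilm. Compare them with the periodate discs to see whether your setup has the problem, and if proteinase K works too, call the matrix mixed.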